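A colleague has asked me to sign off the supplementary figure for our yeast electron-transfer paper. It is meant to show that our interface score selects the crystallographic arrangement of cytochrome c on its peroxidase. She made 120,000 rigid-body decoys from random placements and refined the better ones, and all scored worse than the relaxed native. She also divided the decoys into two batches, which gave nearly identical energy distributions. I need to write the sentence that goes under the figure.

Those matching batches share one search method, so both could lack the same deeper, hard-to-reach funnel. Only the native was guaranteed a visit. Before writing anything, I need four independent low-resolution replica-exchange runs, each with three temperatures taking the pair from mostly bound to mostly unbound. I'll remove the hottest level and interchain scores above +10, then give all survivors the native's refinement. My caption can claim provisional support if replicas keep binding and unbinding, runs visit the same regions, and the native stays clearly lowest. A clearly deeper rival means the score fails.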